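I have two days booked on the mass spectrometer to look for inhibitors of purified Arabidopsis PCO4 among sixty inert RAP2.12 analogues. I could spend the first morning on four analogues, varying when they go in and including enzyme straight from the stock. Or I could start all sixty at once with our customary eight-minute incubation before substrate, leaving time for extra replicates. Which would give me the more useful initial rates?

The small pilot wins. Incubating PCO4 with such analogues yields rates severalfold above those of enzyme incubated without them. Extra replicates would only give me a more precise list of apparent activators. Enhancement stays below twofold, or disappears, when analogue and substrate enter together. I suspect the order is responsible, and the morning will tell me.

Each analogue will go into either the enzyme half or the substrate half of the reaction, at the same final tenfold excess over substrate. After identical holds I will mix the halves and express each initial rate relative to its own vehicle control. Unrelated peptides will set the background for modest increases.

Enzyme diluted and assayed at once, with and without analogue, answers what a held control cannot. If the preincubated sample tops both fresh rates and the held control, I have evidence of activation. If it only approaches fresh activity while the held control declines, preserved activity is explanation enough.

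I will repair any loss during holding first. Should the boost persist, I will try simultaneous addition for the sixty and keep a preincubated set for slow binders.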